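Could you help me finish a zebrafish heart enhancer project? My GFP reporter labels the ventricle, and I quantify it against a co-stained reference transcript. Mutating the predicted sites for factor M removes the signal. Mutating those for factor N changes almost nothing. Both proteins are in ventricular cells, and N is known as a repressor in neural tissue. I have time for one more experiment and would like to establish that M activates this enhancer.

Most people would knock down M and watch the GFP disappear. That outcome is expected whether M activates transcription or merely keeps N from shutting it off, so it cannot settle your question. N's uneventful mutant is equally ambiguous, because removing a repressor that is already blocked changes little.

Spend the experiment on a construct with both the M and N sites mutated, even though the M mutant is already dark. Process it alongside the other three, score the ventricle on its own, and keep normalizing to your reference.

Then ask what removing N sites does in each background. Subtract wild type from the N mutant, and subtract the M mutant from the double. Little change in the first with a clear gain in the second indicates counter-repression: the M sites protect the enhancer from repression through the N sites. Gains in both would suggest an ordinary repressor opposing an activator. No recovery leaves activation plausible, without excluding some other repressor.

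Report any role as belonging to the mutated sequences until you have independent evidence of what binds them.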